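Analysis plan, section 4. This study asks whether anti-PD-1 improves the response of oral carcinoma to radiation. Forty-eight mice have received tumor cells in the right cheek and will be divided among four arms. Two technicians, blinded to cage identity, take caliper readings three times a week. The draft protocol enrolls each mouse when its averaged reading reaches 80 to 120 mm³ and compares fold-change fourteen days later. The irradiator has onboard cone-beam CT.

Baseline volumes will come from CT before allocation, replacing the draft caliper window. Calipers grip cheek muscle along with the lesion, so a reading near 100 mm³ can mean almost no tumor. Both technicians share this bias, which survives blinding and averaging. It could admit tumor-free mice, hide imbalance between arms and compress fold-change.

Scans will use 0.2 mm voxels without contrast. Software will straighten each head using teeth and bone, register it to its mirror image and subtract the healthy side. The filtered excess will be summed, correcting for voxel sizes changed by warping.

Because CT's absolute accuracy is unverified and supporting evidence is narrow, we will inspect overlays, rescan repositioned mice and measure tumor-free cheeks blind. Eligibility will require a volume above the detection floor and well above rescan error, even if enrollment is delayed. Randomization will be blocked by imaged volume, and fold-change will use imaged volumes only.

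If scanning is unavailable, we will randomize all mice on day 10 and compare absolute volumes on day 24, omitting fold-change.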